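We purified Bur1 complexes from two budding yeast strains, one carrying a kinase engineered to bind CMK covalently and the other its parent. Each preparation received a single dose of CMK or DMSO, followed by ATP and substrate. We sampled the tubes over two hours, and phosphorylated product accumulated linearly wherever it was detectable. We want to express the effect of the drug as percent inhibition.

Let A be active kinase, I free inhibitor, k the inactivation constant and s the rate of kinase synthesis. Ignoring turnover, dA/dt = s − kIA. Product accumulates at a rate proportional to A.

In growing yeast, s is positive, so A rebounds if I falls. This is the likely, unproven reason that inhibition in liquid cultures can fade within about one cell cycle. With cells, one therefore tests sensitivity by spotting dilutions on 10 µM CMK agar, where arrest can last days, and either measures phosphorylation at 15 minutes or redoses every 20–30 minutes. Laboratories differ on this recovery, so check it by immunoblot in any culture work.

These tubes contain purified enzyme, so s = 0. Because binding is irreversible, A cannot rise even if the free drug disappears. The usual slopes are valid over the full two hours.

Fit product against time and calculate percent inhibition = 100 × (1 − slope with CMK / slope with DMSO). Do this separately for each preparation, using the parental value to judge selectivity.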